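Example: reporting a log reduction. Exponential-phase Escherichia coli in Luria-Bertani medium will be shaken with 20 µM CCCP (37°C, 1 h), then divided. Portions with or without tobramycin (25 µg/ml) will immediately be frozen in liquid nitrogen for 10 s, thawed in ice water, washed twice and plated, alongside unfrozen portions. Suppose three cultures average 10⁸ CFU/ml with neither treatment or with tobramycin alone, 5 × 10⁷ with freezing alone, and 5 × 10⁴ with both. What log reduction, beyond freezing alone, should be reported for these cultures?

The reduction beyond freezing alone uses the frozen, drug-free portion as its reference. Dividing 5 × 10⁷ by 5 × 10⁴ CFU/ml gives 1,000, or 3.0 log₁₀. Using the unfrozen count of 10⁸ would give 3.3 logs, but that includes the 0.3 log lost through freezing itself.

One possible concern is that 20 µM CCCP might not fully lower the proton motive force in rich medium. That would matter for a claim that killing is independent of the proton motive force, which would need a separate check of depolarisation. It cannot change this ratio, because all portions came from the same pretreated cultures and the number describes their observed survival.

Tobramycin carried onto the plates could also suppress colonies. However, two washes and dilution should leave free drug far below an inhibitory concentration, and the tobramycin-only portions show no loss. Carryover in the medium is therefore not a credible explanation for a thousandfold difference.

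The value to report is a 3.0 log₁₀ reduction in CFU beyond freezing alone, equivalent to 99.9% fewer recoverable survivors, for CCCP-pretreated exponential-phase E. coli frozen with 25 µg/ml tobramycin. This figure is calculated from the mean counts of the three cultures, with tobramycin alone giving no measurable reduction.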